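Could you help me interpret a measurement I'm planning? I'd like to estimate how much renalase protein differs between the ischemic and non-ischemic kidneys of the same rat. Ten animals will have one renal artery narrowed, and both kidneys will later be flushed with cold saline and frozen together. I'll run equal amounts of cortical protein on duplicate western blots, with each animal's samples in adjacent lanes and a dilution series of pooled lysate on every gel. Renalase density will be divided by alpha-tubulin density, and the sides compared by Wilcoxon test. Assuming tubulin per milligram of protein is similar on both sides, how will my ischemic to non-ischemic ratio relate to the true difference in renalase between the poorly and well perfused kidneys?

Let's write down what we calculate: renalase over tubulin on the narrowed side, divided by the same quantity on the other side. If tubulin per milligram is similar, it cancels, leaving the ratio of renalase per milligram of cortical protein. Adjacent lanes keep transfer differences small, and flushing removes most circulating protein.

Next we ask whether anything saturates. Tubulin is abundant, and at a typical load of a few tens of micrograms its signal can flatten, as can a strong renalase band. If renalase density rose only as the square root of amount, a true ratio of 0.5 would read as about 0.7. But that much compression would be obvious in our dilution series, where a twofold step would give only 1.4 times the signal. We can therefore keep both bands in the proportional range or read them off the curve.

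We might also wonder about renin, since narrowing the artery raises angiotensin II and aldosterone, which could alter renalase. Let's compare the rates. A rat's blood recirculates in well under a minute, while protein abundance changes over hours to days, so both kidneys see essentially the same circulating hormones. To create a difference between sides, those hormones would have to act unequally. Local renin and angiotensin can certainly differ, but that is a consequence of poor perfusion. It would help explain a real renalase difference without making our measurement of it wrong.

So our ratio should track the true difference between the two kidneys in both direction and approximate size. With bands in range, 0.5 means about half as much renalase per milligram of cortical protein on the ischemic side, although differences of roughly 10–20% may be lost in ordinary blot scatter. We should report it as relative to the contralateral kidney, which shares the animal's hormonal response.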